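A transfection marker is supposed to identify cells expressing everything delivered. With three or more plasmids, many marked cells fail to express at least one, for reasons still unknown, and output per complete cell is underestimated.

A neuronal tracer is supposed to identify everything projecting to its target. Small injections miss early-born cortical neurons, which are then assigned to the wrong class. The mechanisms differ, but both methods get credit for completeness that nobody measured.

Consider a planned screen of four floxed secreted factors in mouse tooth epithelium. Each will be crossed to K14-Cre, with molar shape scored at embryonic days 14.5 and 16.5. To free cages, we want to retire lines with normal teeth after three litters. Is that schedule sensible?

The schedule treats one tool as uniformly effective, although escaping cells make real contributions look small. Genotype serves as our marker, and undeleted cells are the misclassified ones. Since efficiency varies between alleles, we might retire an essential factor merely because its gene recombines poorly.

Lung provides the warning: Wnt5a branching defects can be absent with early Shh-Cre yet appear with later Sox9-Cre, probably reflecting incomplete deletion. Evidence from other laboratories is mixed, so check each tooth line. Before retiring it, probe its floxed exon cell by cell during molar shaping, and ideally allow time for a second epithelial driver. Record any line without demonstrated near-complete loss as "no defect detected with K14-Cre; requirement unresolved".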